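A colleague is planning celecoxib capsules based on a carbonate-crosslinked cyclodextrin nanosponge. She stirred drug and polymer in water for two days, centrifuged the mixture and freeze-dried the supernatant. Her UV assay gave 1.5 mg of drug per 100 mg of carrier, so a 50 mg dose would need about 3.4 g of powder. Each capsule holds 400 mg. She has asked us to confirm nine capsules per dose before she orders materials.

Figures like hers arise when most of the drug spends the whole incubation as crystals. Only dissolved molecules can enter the network, and water dissolves very little celecoxib. Keeping the supernatant then throws away any loaded particles that settled. Her arithmetic is sound, but the capsule count should wait, because soaking the polymer in concentrated ethanolic drug and collecting the solid can raise loading around tenfold. Ethanol weakens cavity binding, yet the much larger supply of dissolved drug appears to outweigh that.

She should repeat the preparation as follows.

1. Confirm that absolute ethanol dissolves the drug completely and leaves a pinch of polymer insoluble and free of stickiness. Otherwise, try another volatile solvent.
2. Stir 10 mg/mL drug with 5 mg/mL carrier for 48 hours at room temperature in darkness.
3. Filter, and dry the solid at 25 °C for about three days. Roughly nine-tenths of the drug will stay in the filtrate, which also affects her order.
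4. Prepare water and 50% ethanol batches alongside, recovering the same fraction from each.
5. Extract 20 mg of each product in 10 mL of ethyl acetate, with an hour of sonication and overnight stirring. Assay by UV against a carrier blank, and calculate loading as L = 100 × drug mass / carrier mass.
6. Rule out surface deposits by comparison with a physical mixture of equal composition. Look for no crystals by electron microscopy, shifted or masked infrared bands, broadened solid-state NMR drug signals and no release burst.

She can then take the highest verified loading and calculate powder per dose as dose × (100 + L) / L. A single capsule requires L of a little over 14%, before excipients. The evidence for ethanol is narrow, so only her own measurement can show whether celecoxib gets there.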